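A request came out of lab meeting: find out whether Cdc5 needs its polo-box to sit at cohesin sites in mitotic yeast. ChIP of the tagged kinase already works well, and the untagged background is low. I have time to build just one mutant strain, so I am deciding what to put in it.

I will choose W517F/V518A/L530A, because altering the peptide-binding cleft removes nearly all recruitment. The familiar phosphate-pincer mutant, H641A/K643M, would leave around half the signal or more and make docking seem optional.

My allele cannot sustain growth, so I need a repressible wild-type copy, switched off for about 30 minutes in G1 and kept off into G2/M arrest. At several arm sites, ChIP/input values will give me retention as (mutant − untagged)/(wild type − untagged). I must also confirm matching protein levels, and any claim about phosphorylation will have to wait for Scc1 serine mutants.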